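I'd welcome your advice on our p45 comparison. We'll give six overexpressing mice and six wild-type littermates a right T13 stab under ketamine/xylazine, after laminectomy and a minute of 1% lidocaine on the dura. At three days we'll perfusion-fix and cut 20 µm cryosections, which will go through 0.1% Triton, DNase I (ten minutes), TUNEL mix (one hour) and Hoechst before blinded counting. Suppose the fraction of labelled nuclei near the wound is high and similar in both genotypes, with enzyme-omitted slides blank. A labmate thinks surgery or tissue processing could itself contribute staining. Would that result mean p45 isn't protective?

Let's follow what makes a nucleus light up. The TUNEL enzyme adds labelled nucleotides to free 3′-OH DNA ends, regardless of how they arose, so we need to compare the sources of those ends.

Your labmate's concern is reasonable for surgery: laminectomy can bruise the cord, and lidocaine can be neurotoxic. But one minute of 1% lidocaine outside the dura is a mild exposure, and careful surgery should kill few cells compared with a stab. Prompt perfusion and cryosectioning usually add little background. As a rough estimate, we might expect a percent or so of nuclei from these sources, against several percent to a few tens of percent near the wound.

Then we reach the DNase I step. Ten minutes on permeabilised sections is the standard way to make a TUNEL positive control. Even one nick per 100 kilobases would put roughly fifty thousand ends into each healthy nucleus. A small enzyme can diffuse through 20 µm within minutes, and we then allow an hour for labelling. Essentially every accessible nucleus should score positive. If true death were, for illustration, 20% in wild types and 10% with p45, both would read close to 100%. The blank slides do not help, because without the labelling enzyme nothing is incorporated, however many breaks DNase has made.

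So no, that result would say nothing about whether p45 protects. Processing would indeed be producing the staining, specifically through DNase I, and we should find that nuclei far from the wound are labelled too. We should omit DNase from experimental sections and keep it for one separately handled positive-control slide. Spare untreated sections from the same animals can be stained this way, but those already digested cannot be rescued. Distant cord or a laminectomy-only sham would then show the remaining background.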